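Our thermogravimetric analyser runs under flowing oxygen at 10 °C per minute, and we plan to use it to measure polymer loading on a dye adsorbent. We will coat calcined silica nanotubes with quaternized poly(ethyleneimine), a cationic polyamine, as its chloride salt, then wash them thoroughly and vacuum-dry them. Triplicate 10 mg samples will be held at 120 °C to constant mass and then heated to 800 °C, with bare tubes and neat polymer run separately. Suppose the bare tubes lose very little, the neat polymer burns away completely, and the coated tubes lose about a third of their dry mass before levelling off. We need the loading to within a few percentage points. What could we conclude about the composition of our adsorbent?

Quaternized poly(ethyleneimine) chloride is hygroscopic, so retained water could masquerade as polymer. Holding at 120 °C to constant mass and using that as the starting weight deals with most of it. Even if tightly bound water made up a few percent of the coating, it would shift a one-third loading by only about one percentage point.

Silica can lose mass as well, when surface silanols condense. These tubes are calcined, however, and the bare sample loses very little. If that loss were one percent, a coated loss of 33 percent would give a loading of 32 divided by 99, or 32.3 percent. Some rehydroxylation during coating would add a similarly small correction, well within the tolerance.

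Residue would push the answer the other way, since anything that stays in the pan counts as silica. The chloride leaves as volatile products such as hydrogen chloride and alkyl chlorides, and there is no metal in the polymer to form ash. Confinement in the tubes might delay burning, but flowing oxygen up to 800 °C is ample for oxidising char. The neat polymer disappears completely and the coated trace levels off, which together leave little room for a significant remainder. Thorough washing should have removed soluble salts and loose polymer.

As for precision, a 10 mg sample loses over 3 mg, while buoyancy and drift are typically tens of micrograms, amounting to a fraction of a percentage point. Triplicates will reveal any unevenness between portions.

We could conclude that the dry adsorbent is about one-third polymer by mass, counting its chloride counterions, and two-thirds silica, or roughly 0.5 g of polymer per gram of silica. I am confident that this is good to within a few percentage points, and the measurement can go ahead as planned.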